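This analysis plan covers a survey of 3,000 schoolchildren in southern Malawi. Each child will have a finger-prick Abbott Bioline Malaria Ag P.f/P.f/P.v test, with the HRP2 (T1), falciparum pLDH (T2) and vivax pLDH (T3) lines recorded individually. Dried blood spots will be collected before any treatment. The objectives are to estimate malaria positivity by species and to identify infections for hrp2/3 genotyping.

**Classification.** Valid tests showing T2 alone will be coded "malaria positive, species unresolved". No interim dataset will call them falciparum. P. malariae and P. ovale seem to give this pattern more often than not, so accepting the manufacturer's designation would overstate both falciparum and suspected deletions. T1, with or without T2, will denote falciparum, and T3 alone vivax, without excluding coinfection. Line intensity will play no part.

**Confirmation.** Four-species PCR will be run on all unresolved samples and a random selection of the rest, including negatives. Only PCR-confirmed falciparum will proceed to genotyping. Children with unresolved results will promptly receive nationally recommended treatment covering falciparum, and those with ovale will be recalled to consider relapse prevention.

**Reporting.** Unresolved results will contribute to overall positivity. The primary falciparum estimate will exclude any that remain unconfirmed, and a sensitivity analysis will include them.

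**Validation.** Evidence for the cross-reaction is limited and differs across laboratories, and it may be less frequent in children with low parasite densities. We will tabulate patterns against PCR, weighting for sampling, and calculate T2 specificity for each non-falciparum species, since pooling can conceal poor performance.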